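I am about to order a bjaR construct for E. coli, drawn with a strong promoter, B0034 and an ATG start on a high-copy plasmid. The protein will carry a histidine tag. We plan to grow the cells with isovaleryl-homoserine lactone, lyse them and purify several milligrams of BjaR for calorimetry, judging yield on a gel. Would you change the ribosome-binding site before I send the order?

Keep B0034. A weaker site pays off when strongly expressed BjaR drives a reporter in E. coli. There, the activator switches on its target promoter without inducer, and translating less of it both lowers background and increases induced fluorescence. Your cells, however, are going to be lysed for the BjaR itself. You have no reporter background to suppress, and the extra output in a sensor is GFP, so reducing translation would only cut production of the protein you want. Order the construct as drawn, with its ATG start, and purify from the soluble fraction.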